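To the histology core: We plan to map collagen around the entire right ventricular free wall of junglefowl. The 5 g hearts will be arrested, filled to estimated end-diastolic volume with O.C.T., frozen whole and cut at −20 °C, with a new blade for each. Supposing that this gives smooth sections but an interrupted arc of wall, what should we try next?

Reply: Most people would blame a worn edge, but your blades will be new and your sections otherwise smooth.

We would look earlier, to when a fully distended compartment goes into the cold. An aqueous filling enlarges as it freezes, and a casing that is turning rigid may crack instead of stretching. This is probably what O.C.T. does to the thin right wall. No cutting adjustment would mend that break, and your map would lose its continuity.

Try about a third of your planned fill. Dropping to one stroke volume is not enough, since even that can rupture the right ventricle during freezing. Use half of the predicted stroke volume, which is 0.175 × M^1.05 mL for a heart of M grams. Your fill comes to 0.47 mL per ventricle. The fraction is a working rule, so send us a few spares prepared that way. We will look for open cavities, unbroken walls and no escaped medium, and suggest going lower if splits persist.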